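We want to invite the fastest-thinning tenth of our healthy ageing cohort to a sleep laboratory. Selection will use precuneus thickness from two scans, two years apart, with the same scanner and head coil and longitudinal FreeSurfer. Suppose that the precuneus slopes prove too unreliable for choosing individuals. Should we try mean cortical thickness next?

Equipment differences would be most people's first suspect, but your scanner and coil stay the same. Look instead at the move from a part to the whole. Blending parts quiets their separate errors, but also dilutes the separate ways in which they truly change. Your global slopes would look tidier while the real gaps between participants narrowed, and you would still invite many ordinary agers as rapid thinners.

For healthy adult cortex these effects nearly balance, so expect the mean to match a middling region or do slightly better. Whether it beats the precuneus needs checking in several cohorts, because the order shifts between datasets. For both measures, take slope variance, S, from people scanned at least four times over more than four years, and error variance, E, from separate-day rescans. Your reliability is S/(S + E/2). If neither is adequate, postpone selection and scan again. A six-year interval cuts the error term to E/18.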